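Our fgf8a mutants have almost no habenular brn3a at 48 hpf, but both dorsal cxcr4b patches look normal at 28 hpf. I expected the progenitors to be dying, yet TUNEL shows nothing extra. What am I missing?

Those patches are probably pineal projection neurons, which also express cxcr4b. At 28 hpf, habenular expression is normally absent or limited to a few left-sided cells, so your progenitors may never form, which needs no cell death.

I'd stain for both markers at 36, 48 and 72 hpf alongside siblings, adding elavl3 and a nuclear counterstain if you can use fluorescence. Outline the pineal and score the flanking habenulae separately. If siblings have habenular cxcr4b at 36 hpf and mutants don't, that supports an early progenitor defect. Persistent habenular cxcr4b with little elavl3 supports a differentiation block, brn3a recovering by 72 hpf means delay, and normal elavl3 without brn3a suggests neurons with the wrong identity. If the whole domain stays small, give a short EdU pulse at about 32 hpf and count the labelled fraction, since the cells could be dividing too little.

TUNEL only catches a brief window, so death remains possible if you sampled one stage. In that case, repeat it at 36 and 42 hpf with a DNase-treated control.

To find when Fgf is needed, treat wild types with SU5402, starting around 10 µM, from 24 to 36 or 36 to 48 hpf, and confirm inhibition with dusp6. Add an earlier window if mutant progenitors never appear. Losing brn3a after the latest treatment would support a continuing requirement once progenitors have formed.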